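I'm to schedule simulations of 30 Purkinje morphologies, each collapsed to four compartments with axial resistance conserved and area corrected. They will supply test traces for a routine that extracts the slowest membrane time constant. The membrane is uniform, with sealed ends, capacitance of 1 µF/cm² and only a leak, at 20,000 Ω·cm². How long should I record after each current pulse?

Merging branches will shorten these cells, which matters when the cable separates regions that generate their own spikes. Moving those regions together can remove a firing mode. An excitable Purkinje model loses tonic firing that way, probably through premature triggering of dendritic calcium spikes.

These cells have only leak and capacitance, so there are no generators to interact. Shortening can alter the fast equalising transients, but in a uniform passive cell with sealed ends, the slowest time constant is specific resistance times specific capacitance, whatever the shape. The area correction scales leak conductance and capacitance equally, leaving it at 20 ms.

I'll collapse them as planned, record for 200 ms after each pulse to cover ten time constants, and fit the late part of the decay.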